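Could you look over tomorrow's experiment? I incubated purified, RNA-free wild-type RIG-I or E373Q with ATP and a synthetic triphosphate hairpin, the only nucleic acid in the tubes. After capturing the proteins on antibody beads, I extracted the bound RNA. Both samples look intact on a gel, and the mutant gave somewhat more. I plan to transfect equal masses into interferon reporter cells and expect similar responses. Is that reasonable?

Yes, go ahead. E373Q yields essentially inactive RNA when it comes from infected cells, apparently because host duplexes that it cannot release take the place of viral ligands. Your tubes contain only the hairpin, so nothing competes with it and both eluates should have similar activity per nanogram.

Transfect matching dilution series, with untreated hairpin as the standard and a protein-free bead eluate as the blank. Subtract the blank and compare responses below saturation. After correcting for protein recovery, you can read any extra RNA as extra hairpin retained.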